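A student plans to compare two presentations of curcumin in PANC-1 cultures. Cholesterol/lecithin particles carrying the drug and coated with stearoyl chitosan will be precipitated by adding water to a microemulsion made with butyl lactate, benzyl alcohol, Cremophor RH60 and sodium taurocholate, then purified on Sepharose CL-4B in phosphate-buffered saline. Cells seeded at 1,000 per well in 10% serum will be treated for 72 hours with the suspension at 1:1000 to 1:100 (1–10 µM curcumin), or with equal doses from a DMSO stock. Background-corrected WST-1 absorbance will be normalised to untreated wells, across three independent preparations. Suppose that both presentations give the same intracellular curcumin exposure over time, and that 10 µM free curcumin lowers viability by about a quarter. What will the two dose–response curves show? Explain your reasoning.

Let's start with what reaches a well. The suspension holds 1 mM curcumin, about 0.37 mg/mL. If we assume a loading of roughly 5–10%, the top dose brings 35–70 µg/mL of carrier. Could that, or leftovers from the microemulsion, inhibit growth and masquerade as better delivery? With only 1,000 cells and 72 hours, we have a sensitive assay, and an extra 10–15% loss would visibly separate the curves.

We can take the solvents first. Even if the crude suspension contained a few percent, 100-fold dilution leaves a few hundredths of a percent, or a few millimolar, around where effects might begin. But Sepharose CL-4B separates small molecules well from particles in the void volume. A conservative 20-fold removal leaves roughly 0.1–0.2 mM, comfortably lower. Taurocholate should likewise fall to micromolar levels, far below its millimolar detergent range, and Cremophor micelles, roughly 10–20 nm across, also lag behind the particles.

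The particles themselves are mostly ordinary membrane lipids, entering medium with roughly 4 mg/mL of serum protein. Their chitosan is a minor fraction, weakly charged at pH 7.4 and masked by that protein, so substantial membrane damage is unlikely. Blank particles at 1:100 would confirm this.

We should therefore expect two essentially overlapping, shallow curves, near 100% viability at 1 µM and falling to about 75% at 10 µM. Neither reaches an IC50. With equal intracellular exposure and a carrier contributing little, encapsulation gives no apparent gain in potency.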